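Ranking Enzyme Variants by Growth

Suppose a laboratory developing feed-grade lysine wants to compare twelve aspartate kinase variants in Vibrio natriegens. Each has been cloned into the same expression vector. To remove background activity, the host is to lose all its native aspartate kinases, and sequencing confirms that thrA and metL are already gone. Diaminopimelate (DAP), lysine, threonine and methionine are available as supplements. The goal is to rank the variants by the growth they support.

Ordinarily one would build an empty host on supplements and transform each variant into it, but here that host is unlikely to be obtainable. Removing every aspartate kinase stops DAP synthesis, and V. natriegens apparently cannot make up the loss from the medium.

The comparison must therefore proceed by plasmid exchange. List the native kinases, of which there are at least four. Before deleting the last, introduce a curable helper that constitutively expresses a working kinase. It must lack the guide target and homology arms, and coexist with both the editing and variant plasmids. Delete under selection for helper and editor, verify every locus by flanking PCR and sequencing, and cure the editor. Introduce each variant, and only then cure the helper. Confirm its absence before measuring growth. A variant that never permits helper loss may be too weak to support life.

The evidence is limited, and poor DAP import remains a hypothesis. To test rescue, switch off a tightly regulated kinase copy in the mutant across several DAP concentrations, with lysine, threonine and methionine supplied.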